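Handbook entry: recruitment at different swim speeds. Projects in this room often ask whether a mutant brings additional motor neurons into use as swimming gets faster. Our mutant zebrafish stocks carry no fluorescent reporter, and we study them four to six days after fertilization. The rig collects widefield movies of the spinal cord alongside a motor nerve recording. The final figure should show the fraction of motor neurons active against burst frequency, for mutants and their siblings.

1. Dissolve 50 µg Calcium Green-1 AM in 20 µL Pluronic F-127:DMSO (1:4), which aids dispersal. Dilute 1:50 in Ringer's.
2. Under 0.02% tricaine, skin both sides of the midbody. **Leave all muscle intact.** Dye probably enters through motor axons, so digging could lose motor neurons and label interneurons, distorting your fraction.
3. Bathe for **a full hour** in darkness, because dim somata may go uncounted. Wash thoroughly.
4. Paralyze with 0.1 mM α-bungarotoxin and rinse out the tricaine so that swim activity returns.
5. Film at 20 Hz, recording at an intermyotomal cleft to obtain burst frequency.
6. Subtract background and calculate (F − F0)/F0, averaging ten resting frames for F0. Start with a 10% threshold, checked against noise between swims.
7. Plot active cells divided by labeled cells against frequency. Keep silent cells, since roughly a third normally sit out a given swim.

Selectivity evidence is limited and uses Rhod-2 AM as a proxy. Check it by loading that dye identically into larvae with GFP-labeled motor neurons and counting overlap.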